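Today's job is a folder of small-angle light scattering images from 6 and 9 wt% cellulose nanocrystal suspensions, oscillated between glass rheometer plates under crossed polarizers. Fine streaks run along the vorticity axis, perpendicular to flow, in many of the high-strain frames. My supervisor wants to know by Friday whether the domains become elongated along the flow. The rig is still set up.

A quick yes could credit the nanocrystals with streaks made by the fixture or optics, which crossed polarizers do not necessarily suppress. I will first image the empty rig at matching settings and several lower-plate rotations, since one blank could miss the offending patch. If streaks show up, I will clean, remeasure, and apply one fixed mask to any leftovers before calculating azimuthal profiles. I will infer elongated domains from the streaks only if every blank lacks them and they follow strain reproducibly after cleaning and reloading.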